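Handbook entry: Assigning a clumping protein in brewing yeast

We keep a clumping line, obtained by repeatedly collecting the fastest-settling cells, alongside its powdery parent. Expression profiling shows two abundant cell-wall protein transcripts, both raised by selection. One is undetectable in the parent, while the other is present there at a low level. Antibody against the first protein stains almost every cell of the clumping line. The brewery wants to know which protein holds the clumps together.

Naming the first protein now could credit a passenger, because selecting whole cells enriches everything displayed beside the real adhesin.

1. Keep both candidates, since weak expression in the parent may simply be insufficient for clumping.
2. Prepare both putative binding domains and their antibodies together, so that a wrong guess costs no second immunization.
3. Measure each domain's binding to yeast and each antibody's disruption of clumps against irrelevant controls, because staining shows only presence.
4. Assign the protein for which staining, binding and disruption agree. Failure in both functional tests suggests a passenger.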